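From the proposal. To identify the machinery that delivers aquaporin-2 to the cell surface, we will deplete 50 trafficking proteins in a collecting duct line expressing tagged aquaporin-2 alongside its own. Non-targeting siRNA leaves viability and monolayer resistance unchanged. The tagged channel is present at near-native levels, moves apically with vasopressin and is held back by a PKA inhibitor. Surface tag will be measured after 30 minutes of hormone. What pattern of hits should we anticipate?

Review. One might fear that transfection damages the epithelium, but your viability and resistance controls argue against it.

My reservation is that the evidence for the introduced copy concerns location, stimulation and acute inhibition, whereas the experiment concerns protein depletion. A marker can mimic its native counterpart in the first three without doing so in the fourth.

This can happen with GLUT4, the glucose transporter that insulin brings to the surface of fat cells. A tagged version can satisfy equivalent checks and still miss most knockdown effects on the endogenous protein. The evidence is narrow and the cause unknown, so I can't predict that aquaporin-2 will do the same. If it does, expect few, weak hits, and a misleading impression that the machinery is redundant.

Please add the qualification that GLUT4 reporters need. Choose about ten known regulators of your channel and deplete them comparably in tagged and parental cells. Measure the surface tag in the first and native surface aquaporin-2 in the second, for example by apical biotinylation, at zero, submaximal and maximal hormone. In both lines, also measure an endogenous cargo that some of those knockdowns affect, the role that transferrin receptor has in adipocytes. Normalise to non-targeting siRNA and regress tagged-line responses on parental responses. A usable reporter should give a slope near one, with scatter no greater than replicate noise. If only the control cargo agrees, suspect the reporter, and if neither does, examine transfection and noise. Retest every important negative in cells without the reporter.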